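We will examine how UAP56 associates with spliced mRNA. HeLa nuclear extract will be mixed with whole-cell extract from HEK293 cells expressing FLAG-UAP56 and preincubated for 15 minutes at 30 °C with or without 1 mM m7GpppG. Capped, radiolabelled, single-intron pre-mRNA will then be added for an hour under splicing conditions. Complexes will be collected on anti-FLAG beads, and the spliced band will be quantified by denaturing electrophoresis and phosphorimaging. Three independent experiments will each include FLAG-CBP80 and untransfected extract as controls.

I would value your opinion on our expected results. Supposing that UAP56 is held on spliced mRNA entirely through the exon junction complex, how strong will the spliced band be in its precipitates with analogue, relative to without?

The spliced band in a precipitate reflects both the amount of spliced mRNA made and the fraction of it recovered with FLAG-UAP56. Attachment entirely through the exon junction complex would leave the second factor roughly unchanged by cap analogue. An equal band also requires the first to be unchanged.

However, the analogue is added before splicing, and the cap-binding complex that it occupies promotes U1 snRNP recruitment and spliceosome assembly at the cap-proximal intron. In a single-intron substrate, that is the only intron. At 1 mM, the analogue vastly exceeds the roughly nanomolar RNA, and preincubation lets it occupy the complex before the substrate arrives. Substantial inhibition of splicing is therefore likely. Even a halving of the yield would resemble partial cap dependence, and the loss could well be greater.

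The analogue might also reduce RNA survival by leaving the cap unprotected. This is probably a smaller effect, but it would act in the same direction. Neither control resolves the ambiguity: CBP80 precipitation should fall whether or not splicing is inhibited, and untransfected extract reports only background binding.

The spliced band should therefore be clearly weaker with analogue, plausibly by severalfold as a rough estimate, even though UAP56 is held entirely through the junction complex. The exact drop will depend on the substrate and extract. An input aliquot from every reaction should be run alongside, with recovery expressed as precipitated spliced RNA divided by input spliced RNA. That ratio should be about equal with and without analogue, provided enough product remains to measure. If it does not, analogue can be added after splicing, with loss of CBP80 precipitation confirming displacement, or the cap can be separated from the finished mRNA by oligonucleotide-directed RNase H cleavage.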